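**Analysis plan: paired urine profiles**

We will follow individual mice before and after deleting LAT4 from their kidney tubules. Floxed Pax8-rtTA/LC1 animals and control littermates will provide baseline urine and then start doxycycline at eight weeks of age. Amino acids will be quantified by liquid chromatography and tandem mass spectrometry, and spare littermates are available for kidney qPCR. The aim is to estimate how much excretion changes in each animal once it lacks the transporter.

**Sampling date.** The second collection will fall five weeks after the first dose. A day-14 collection could underestimate the change, since cortex then retains roughly two thirds of its LAT4 protein despite having almost no transcript. Pairing the samples cannot correct for that.

**Dosing.** Both genotypes will drink 2 mg/mL doxycycline in 2% sucrose for ten days, renewed every two to three days, and again on days 28–30.

**Condition for collection.** At week five, we will assay mRNA and membrane protein in the same dissected cortex from a few spare mice per genotype. Medulla, which loses LAT4 earlier, will be excluded. Using immunoblot signals normalized to β-actin, protein loss equals 1 − (knockout/control). Collection will proceed if both measures have fallen about 90%. A fall in mRNA alone will prompt retesting in two to three weeks. If neither has fallen, we will check recombination and induce again.

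**Primary comparison.** For each amino acid, we will calculate each mouse's log ratio of final to baseline excretion and compare these ratios between genotypes.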